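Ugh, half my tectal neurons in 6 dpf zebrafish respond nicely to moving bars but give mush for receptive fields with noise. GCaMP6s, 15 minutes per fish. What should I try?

I'd switch to sparse noise. Many tectal neurons like small moving objects and have strong surround suppression, so dense noise barely drives them, and GCaMP6s blurs fast updates together. Getting maps from only half is not unusual.

Try single dark spots of 5 to 10 degrees on a light background, shown for 1 second every 4 to 5 seconds in shuffled positions. An 8 by 6 grid with four repeats fits in about 15 minutes. Keep successive spots well apart, and let the fish settle for ten minutes first.

Before that, check your existing traces. If the mushy cells are silent during noise, the stimulus is the problem. If they're active, deconvolve or fit with a calcium kernel, then regress bright and dark checks separately, because ON and OFF responses cancel in a plain average. Compare maps from each half of the recording, and check for z drift if the later one is worse.

Cells that ignore flashed spots probably need motion. For those, sweep a small dot along a grid of horizontal and vertical paths at around 20 to 30 degrees per second. Your bars may already give you receptive field centres if you ran opposite directions on two axes, since averaging the bar positions at response onset for opposite sweeps cancels the lag.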